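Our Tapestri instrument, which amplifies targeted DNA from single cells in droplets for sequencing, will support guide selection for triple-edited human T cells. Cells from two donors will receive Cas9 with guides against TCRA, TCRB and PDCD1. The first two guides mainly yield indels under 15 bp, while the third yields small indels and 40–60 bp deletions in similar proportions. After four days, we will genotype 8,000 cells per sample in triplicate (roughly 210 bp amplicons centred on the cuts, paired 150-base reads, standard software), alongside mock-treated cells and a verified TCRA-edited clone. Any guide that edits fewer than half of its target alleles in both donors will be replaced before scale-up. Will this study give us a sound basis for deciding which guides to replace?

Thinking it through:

Cutting and repair continue after delivery, so an early sample can understate editing. By four days, though, most indels have formed in activated T cells. Selection should also be modest, since losing the receptor or PD-1 is unlikely to change growth enough in that time to overturn your decision. Random allele dropout matters for individual genotypes, but it removes edited and unedited copies alike, and with 8,000 cells the sampling error is below one percentage point.

A loss that depends on the repair outcome would not average away. Your 40–60 bp PDCD1 deletions should generally retain both primer sites and amplify well, giving products of 150–170 bp. The software must then recognize them. The cut lies about 105 bases from either end, and one read spends part of its length on the cell barcode, leaving little sequence beyond the junction. With typical alignment scoring, a 50-base gap costs about as much as 56 matching bases earn. A centred deletion may clear that hurdle on the longer read, but a lopsided one can leave only about 45 bases beyond the gap. The aligner may then clip the read, and the allele risks being discarded or miscalled. Indels under 15 bp need far less flanking sequence.

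Because long deletions make up half of this guide's edits, the error could cross your threshold. True editing of 60% would appear as 43% if those alleles were all discarded, or 30% if they were counted as unedited. Both donors and every replicate would share the bias, while the mock cells and TCRA clone would look perfect.

I would trust the study for TCRA and TCRB, but it risks making you replace a good PDCD1 guide. I am confident that your controls would miss this, though less sure how much your software would lose. Before rejecting that guide, amplify the locus from bulk DNA of the same samples, sequence it with an analysis that tolerates long gaps, and decide from that figure.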